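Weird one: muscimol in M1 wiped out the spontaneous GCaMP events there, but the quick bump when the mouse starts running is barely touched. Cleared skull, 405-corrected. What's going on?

My first suspect is hemodynamics. Through cleared skull, running onset can cause a quick brightening and slow decline unrelated to calcium, possibly because overlying vessels constrict and absorb less light. Blood affects violet and blue differently, so 405 correction can miss it.

Next is axons projecting into M1. Muscimol silences local cell bodies, but long-range inputs can keep firing, and widefield collects much of its signal from superficial neuropil. That's especially likely with transgenic or brain-wide expression, and much less so if you injected the virus only into M1. The other candidates are motion and fluorescence scattered from active cortex beyond the block.

Look at the raw blue and violet channels separately, and map the bump. Flat violet doesn't prove it's calcium. Motion tends to appear in both, with bright and dark edges along vessels, and calls for registering each channel before correction and tightening the headplate. If the bump appears only after correction, refit the regression. Scatter should fade toward the center of the silenced area, so try a smaller central region.

The key control is GFP-only mice with matched expression, skull prep, muscimol and correction, compared at similar running speeds. Only count what clearly exceeds their bump as calcium. A glass window may remove most of the fast artifact, though not the slow decline.

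If it still looks like calcium, soma-targeted GCaMP should remove most of an axonal signal, or two-photon imaging can separate axons from cell bodies. Before claiming M1 was silent during running, confirm it with an electrode, because strong input can overcome a partial block.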